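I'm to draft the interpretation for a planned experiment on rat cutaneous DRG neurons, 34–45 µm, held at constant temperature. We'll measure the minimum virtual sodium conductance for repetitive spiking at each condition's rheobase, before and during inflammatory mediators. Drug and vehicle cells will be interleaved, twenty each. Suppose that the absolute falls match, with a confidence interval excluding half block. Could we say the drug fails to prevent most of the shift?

Day-to-day culture variation is the natural objection, but interleaving spreads it over both groups.

What makes me pause is inferring failure from two similar changes. If controls have almost nowhere to go, effective and useless treatments look alike. Small DRG neurons pose that problem, since they start so near repetitive firing that even complete block would probably go unseen.

That requires a low starting threshold, however, and our somata are all above 30 µm. This is the class that starts high and loses around two thirds of its threshold, leaving a drug plenty to prevent.

I'll compare the absolute falls as planned, accounting for baseline and keeping zeros. Given that interval, I'll write that the drug, at this concentration, prevents less than half of the acute shift in these neurons.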